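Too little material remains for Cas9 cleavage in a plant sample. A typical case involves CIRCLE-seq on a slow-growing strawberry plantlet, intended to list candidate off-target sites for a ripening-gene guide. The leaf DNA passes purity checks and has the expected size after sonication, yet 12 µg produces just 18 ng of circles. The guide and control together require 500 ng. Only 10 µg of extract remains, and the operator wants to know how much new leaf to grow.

Suspect the fragmentation step before waiting for leaves. Sonicated DNA can be the right length and still give very few circles, possibly because damaged ends ligate badly. Repeating the same procedure here would consume over 300 µg, whereas an enzymatic preparation may recover several percent of its input.

1. Remove any EDTA from the extract, since it inhibits fragmentation enzymes.
2. Run a brief digestion series with a kit such as KAPA HyperPlus, and select the time that averages 300 bp.
3. Fragment 3.5–4 µg under those conditions. Keep the adapter ligation, exonuclease, circularization and Plasmid-Safe steps unchanged.
4. Quantify the circles and express them as a fraction of the starting mass.
5. Divide 500 ng by this fraction to find the total input needed. At 6%, for example, a little over 8 µg would do.

The advantage rests on sparse evidence and may differ for leaf extracts, so complete this one preparation before committing the rest. If it yields about 250 ng, process a second aliquot and proceed to cleavage. Harvest again only if the recalculated need is still beyond the stock.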